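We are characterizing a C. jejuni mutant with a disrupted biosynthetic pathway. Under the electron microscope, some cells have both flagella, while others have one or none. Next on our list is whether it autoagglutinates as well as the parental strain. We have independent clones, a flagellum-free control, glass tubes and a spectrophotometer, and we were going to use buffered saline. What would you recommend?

Your mixture of flagellated and bare cells is the important detail. A population like that may settle normally in buffered saline, or even plain Mueller-Hinton (MH) broth, while the controls behave perfectly. A trace of detergent in the broth can bring out the defect.

Make MH with 0.002% Tween-20 your lead condition. From overnight MH plates, bring each strain to OD600 1.0 in triplicate 5 mL volumes, adding 10 µL of 1% Tween-20 to each. Measure the top milliliter immediately, keep the tubes still at room temperature, and measure the top milliliter again at 24 and 48 hours. Divide each fall in OD by the initial value and multiply by 100. Judge by 24 hours, because a slow mutant may draw level later.

How widely this works is uncertain, so run saline and plain broth in parallel at first and report all three. Repeat under fixed conditions with new cultures, and check any defect against a complemented strain and swimming in 0.4% MH agar.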